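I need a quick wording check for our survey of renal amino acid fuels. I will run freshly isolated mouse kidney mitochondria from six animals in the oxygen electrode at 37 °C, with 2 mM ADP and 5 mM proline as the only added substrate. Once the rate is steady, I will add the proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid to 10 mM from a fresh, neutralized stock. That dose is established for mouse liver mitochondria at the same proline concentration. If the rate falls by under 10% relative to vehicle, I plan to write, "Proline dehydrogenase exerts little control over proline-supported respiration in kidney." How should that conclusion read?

The electrode reports oxygen consumption before and after an addition. Control is a different quantity: the fractional change in flux divided by the fractional change in enzyme activity that caused it. The experiment supplies the numerator only. A fall of under 10% could therefore mean either that the enzyme has spare capacity or that it was barely inhibited.

The liver dose is the only evidence for the denominator. This compound is a proline analogue expected to compete reversibly at an active site on the matrix side of the inner membrane. Its effect depends on the matrix concentrations of both inhibitor and proline. Matching the external concentrations does not match those, because uptake and disposal may differ between tissues even though the enzyme is the same. Addition after respiration has stabilized also means that the inhibitor must enter and compete with proline already present. Weak inhibition in kidney is unproven, but it would produce exactly the anticipated result.

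Other explanations carry less weight. A fresh, neutralized stock limits lactone hydrolysis and pH artefacts, while the vehicle comparison covers dilution and drift. ADP at 2 mM should be saturating. Oxygen use does pool proline oxidation with oxidation of the resulting glutamate, but that downstream carbon must first pass through proline dehydrogenase. Six animals can establish that a small response is reproducible, although no amount of replication reveals how much enzyme was blocked.

The conclusion should read: "Under these conditions, 10 mM S-5-oxo-2-tetrahydrofurancarboxylic acid lowered ADP-stimulated, proline-supported respiration in kidney mitochondria by less than 10% relative to vehicle. Because inhibition of proline dehydrogenase was not verified in these mitochondria, its control over this respiration remains undetermined." That limit on the inference is firm, whatever the true degree of inhibition.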